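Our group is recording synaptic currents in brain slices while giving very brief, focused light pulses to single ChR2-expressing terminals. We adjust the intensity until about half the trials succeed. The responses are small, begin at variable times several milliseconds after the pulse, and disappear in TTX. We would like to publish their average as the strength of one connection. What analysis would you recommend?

Those late, wandering onsets stand out. They suggest that the light is barely exciting the terminal, which may then release only about one vesicle. Your average could be just a third to a half of the true unitary current. TTX sensitivity shows that sodium channels are involved, but does not establish that release is normal.

Before publishing, map response against pulse energy for every terminal. Work upward from no response, gathering 80–100 trials at each value and inspecting at least 10 ms after the pulse. Chart failures, success amplitude, delay and jitter on separate axes. Take your estimate from successes at the smallest energy where amplitude and failures have both reached a plateau and onsets are prompt and reproducible. Occasional failures are acceptable.

Demonstrate a single input spatially. With that energy fixed, move the beam sideways by 2 µm at a time, and confirm that responses end within about one beam diameter.

Experience with this effect varies across laboratories, so also check your threshold and plateau amplitudes against miniature and electrically evoked currents.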